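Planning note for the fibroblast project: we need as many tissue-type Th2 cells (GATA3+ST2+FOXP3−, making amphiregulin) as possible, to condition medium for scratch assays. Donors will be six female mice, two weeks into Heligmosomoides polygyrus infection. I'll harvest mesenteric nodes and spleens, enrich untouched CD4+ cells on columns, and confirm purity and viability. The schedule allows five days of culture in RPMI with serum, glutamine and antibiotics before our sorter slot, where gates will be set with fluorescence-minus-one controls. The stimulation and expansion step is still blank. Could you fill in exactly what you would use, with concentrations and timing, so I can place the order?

The default would be anti-CD3 and anti-CD28 with IL-2 and IL-4. However, that expands naive and other CD4 cells too, yielding many GATA3-positive cells that need not express ST2 or amphiregulin. Sustained receptor stimulation also risks killing existing effectors or reducing their ST2. Two weeks of infection should already have primed the desired cells, so the task is to favour them. IL-33 with a STAT5-activating cytokine reinforces ST2 and supports these cells without antigen, making it the better bet, although total cell numbers will be lower.

The same cytokines support ST2-positive regulatory cells and ILC2s, both of which can express GATA3 and amphiregulin. CD4 enrichment and a TCR beta gate largely remove the ILC2 concern. Regulatory cells remain, and FOXP3 staining requires fixation, so it cannot guide a live sort. Conversely, IL-33 can occupy or internalise ST2, hiding real targets in a way that fluorescence-minus-one controls cannot reveal.

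The order should therefore be for recombinant mouse IL-33, IL-7 and IL-2, plus 2-mercaptoethanol, with no activating antibodies or beads. On day zero, plate two million cells per millilitre in the stated medium with 50 micromolar 2-mercaptoethanol, 20 ng/mL IL-33, 10 ng/mL IL-7 and 10 ng/mL IL-2. Replace half the medium with fresh cytokines on day two, splitting crowded wells. On day four, wash into IL-2 and IL-7 alone to let surface ST2 recover.

On day five, sort live cells positive for CD4, TCR beta and ST2. Exclude regulatory cells by a Foxp3 reporter if available, or less reliably by dropping the brightest CD25 and GITR cells, and confirm GATA3, FOXP3 and amphiregulin in a restimulated, fixed aliquot. The doses are reasonable starting values and the yield is uncertain, but this cytokine-only culture is more likely than conventional stimulation to deliver the tissue phenotype.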